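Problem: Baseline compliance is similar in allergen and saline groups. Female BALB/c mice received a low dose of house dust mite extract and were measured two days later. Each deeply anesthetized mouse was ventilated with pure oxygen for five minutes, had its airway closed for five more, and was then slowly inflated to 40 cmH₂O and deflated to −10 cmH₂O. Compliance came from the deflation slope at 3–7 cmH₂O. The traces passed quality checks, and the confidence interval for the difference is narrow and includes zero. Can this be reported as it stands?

A hasty diagnosis of a hidden deficit would be wrong here and would waste animals on a repeat. That concern applies when compliance comes from oscillometry or partial pressure–volume loops, which begin with air in the lungs. Those readings can fall by only a few percent in mite-exposed mice whose full-range compliance is down by a third.

In this case, oxygen ventilation followed by airway closure let the gas be absorbed before inflation. The curves therefore already cover the full range from degassed lungs, and the ordinary reading holds.

1. Keep each animal's C = ΔV/ΔP from the existing pressure window.
2. Compare the groups as usual, for example with Welch's t test.
3. Report the difference and its 95% confidence interval, together with the maneuver, dose, and measurement day.

State that no difference in full-range compliance was detected, and use the interval to show how large a loss remains plausible. The conclusion covers baseline compliance at this dose. Airway hyperresponsiveness is a separate question.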